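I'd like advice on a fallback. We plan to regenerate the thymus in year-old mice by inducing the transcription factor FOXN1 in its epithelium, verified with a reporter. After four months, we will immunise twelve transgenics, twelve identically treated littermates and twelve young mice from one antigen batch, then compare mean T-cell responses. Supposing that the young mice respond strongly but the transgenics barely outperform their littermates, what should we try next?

The usual suspect would be bad antigen, but a strong response to that batch in young mice would clear it.

I would look at your use of one number for twelve animals that may have fared quite differently. Blend something that changes with something that doesn't, and a large, specific effect reads as a small, general one. Psychologists meet this when a wrong-sided rubber hand weakens the feeling of owning it but seems to spare the illusory touch, so that a combined rating hardly shifts.

Mice with regrown thymi would be your changing component, and any others your constant one. You could end up abandoning a treatment that works well in some animals. With Myc induction, only about a third of aged mice regrow the thymus, although nonresponders express the reporter just as well. That split is unexplained, so don't assume that it, or its rate, applies to FOXN1.

Check by scanning unimmunised induced mice and controls with ultrasound, then plotting each animal's thymic cell count against its scan volume. If only some regrow, fix a cutoff and scale up by the reciprocal of that fraction, at least threefold for a Myc-like rate. Classify the new cohort before immunisation, and analyse enlarged, unenlarged and control mice separately.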